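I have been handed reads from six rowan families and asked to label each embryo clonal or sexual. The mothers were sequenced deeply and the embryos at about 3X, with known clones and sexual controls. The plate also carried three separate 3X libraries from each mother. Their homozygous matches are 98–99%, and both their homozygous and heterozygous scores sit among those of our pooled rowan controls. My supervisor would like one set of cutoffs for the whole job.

What could make shared cutoffs unsafe? Some genotypes disagree with their own deep sequence so much at low coverage that their clones seem to have a father. Sharing ploidy and a kit with the controls would not exclude that. But each of these mothers has already been measured against herself at embryo depth, and all six agree with the pool. Shared cutoffs are appropriate, and I need no further libraries.

I will start by keeping confident biallelic SNPs backed by at least 10 reads, one per kilobase. For every embryo, I will calculate percentage match at its mother's homozygous sites and, separately, at her heterozygous sites. Anything with fewer than 50 of either stays uncalled.

Next I will fit fifth-percentile quantile regressions to the pooled maternal replicates and known clones, testing coverage and control type as predictors. If depth matters, the cutoff will follow it. Real clones can score a little below maternal replicates, so for any group without known clones I will lower the heterozygous cutoff by the gap between the fifth percentiles of ordinary replicates and known clones. I will also confirm that the sexual controls fail as expected.

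Then I can assign labels. An embryo that clears both lines is probably a clone, though I cannot exclude a selfed unreduced egg. One that misses only the heterozygous line looks selfed, and one that misses both looks outcrossed. Missing only the homozygous line points to an outcrossed unreduced egg or a pollen parent much like the mother.

Roughly one true clone in twenty will miss each line by construction. I will check close calls against embryo-to-endosperm ratios from flow cytometry, ideally from this harvest. My supervisor will get one table, scored with one set of cutoffs.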